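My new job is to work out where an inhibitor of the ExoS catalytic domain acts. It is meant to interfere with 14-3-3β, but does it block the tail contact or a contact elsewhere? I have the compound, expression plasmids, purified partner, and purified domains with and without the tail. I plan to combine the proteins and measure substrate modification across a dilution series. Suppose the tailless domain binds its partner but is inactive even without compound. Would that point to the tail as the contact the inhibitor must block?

It would not. That argument assumes that activation requires the tail. In fact, the tailless domain made in E. coli is inactive after mixing with 14-3-3β but active when co-expressed with it. I could assign the compound to the wrong site just because of how I prepared the protein.

A good signal from the tail-bearing domain won't protect me, since a deletion can change how a protein folds or survives alone. Nor will a binding signal, which only tells me that the proteins associate. I need a working tailless complex before I can ask whether anything inhibits it.

1. I'll co-express the tailless domain with 14-3-3β and purify them together. Active ExoS complexes harm E. coli, so I'll watch the cultures.
2. I'll prepare a catalytically dead version by the same route to check for contaminating activity.
3. Before adding compound, I'll assay both beside the tailless domain made alone and then mixed. Strain, induction, enzyme concentration and partner excess must match. Activity only after co-expression, absent from the dead mutant, identifies the mixing result as a false negative.
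4. I'll run the dilution series on the active tailless complex and on the tail-bearing domain, which I can still activate by mixing.
5. I'll express each rate relative to that preparation's own solvent control. It isn't established that co-expression restores the full catalytic rate, so I shouldn't assume equal starting rates.

If the compound inhibits the tailless complex, its action doesn't require the tail, and blocking that contact cannot be the whole explanation. That alone wouldn't distinguish another contact from the active site, so I'd also measure partner binding with compound present. Inhibition of only the tail-bearing domain would keep the tail contact as a candidate.

I'll make the co-expressed complex first and save the compound until I have tailless activity to test it against.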